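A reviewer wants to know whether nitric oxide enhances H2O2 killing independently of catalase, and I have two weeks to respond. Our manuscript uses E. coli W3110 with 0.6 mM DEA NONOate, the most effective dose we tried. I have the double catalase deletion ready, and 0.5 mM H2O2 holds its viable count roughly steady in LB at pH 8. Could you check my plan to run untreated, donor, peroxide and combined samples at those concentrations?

Survival counts record the balance of nitric oxide's harmful and protective effects, and each has its own dose response. Sensitization through blocked respiration is saturated by roughly 0.03 mM donor. Your 0.6 mM earns its advantage by inhibiting catalase, so in the deletion strain its protective effect would probably mask the pathway the reviewer is asking about.

In week one, make 0.06 mM donor plus 0.5 mM H2O2 your main comparison. Include it in a matrix of 0, 0.06, 0.15 and 0.6 mM donor by 0, 0.25, 0.5 and 0.75 mM H2O2, treating exponential cells for 45 minutes at 37 °C. With S as fractional survival, plot I = log10[S(both) / (S(donor) × S(H2O2))] against donor dose. Sensitization gives negative values and should be clearest at low donor. This range has a narrow evidence base, so confirm that your lowest dose stops oxygen consumption.

In week two, replicate, adding a catalase-deficient fre strain if available, which should show little sensitization. Answer the reviewer in the negative only if the entire matrix shows none.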